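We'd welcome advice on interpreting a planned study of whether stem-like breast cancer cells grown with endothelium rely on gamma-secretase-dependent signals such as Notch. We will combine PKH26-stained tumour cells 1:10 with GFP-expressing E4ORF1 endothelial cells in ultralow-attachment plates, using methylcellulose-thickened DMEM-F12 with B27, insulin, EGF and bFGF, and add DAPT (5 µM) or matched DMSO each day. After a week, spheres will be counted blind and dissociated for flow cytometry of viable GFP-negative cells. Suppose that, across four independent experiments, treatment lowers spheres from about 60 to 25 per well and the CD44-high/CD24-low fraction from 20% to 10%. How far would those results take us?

I see two readouts pointing the same way: spheres fall by nearly 60%, and the stem-like share of viable tumour cells halves. Because GFP-positive cells are excluded, a changed ratio of endothelium to tumour would not itself produce that second result.

Could DAPT simply be killing the supporting endothelium? With a tenfold starting excess, I would expect substantial loss to be needed. E4ORF1 sustains Akt survival signalling, the medium supplies insulin and bFGF, and 5 µM DAPT is ordinarily tolerated by endothelial cells. That makes wholesale killing unlikely, and viable GFP-positive counts from the planned flow samples can check it.

I also wonder how precisely the target is identified. DAPT reaches both populations, and gamma-secretase has substrates besides Notch. Tumour-cell Notch is a good candidate, but altered endothelial signalling or signalling between tumour cells could give the same result. That limits the mechanistic claim without undermining the broader one.

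I would take these results as good evidence that gamma-secretase activity supports sphere formation and the CD44-high/CD24-low population in this coculture, consistent with Notch involvement. Establishing an endothelial-to-tumour Notch signal would take tumour-specific Notch blockade or endothelial ligand knockdown, with a tumour-only comparison. Claiming functional stemness would take serial passage or limiting-dilution transplantation.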